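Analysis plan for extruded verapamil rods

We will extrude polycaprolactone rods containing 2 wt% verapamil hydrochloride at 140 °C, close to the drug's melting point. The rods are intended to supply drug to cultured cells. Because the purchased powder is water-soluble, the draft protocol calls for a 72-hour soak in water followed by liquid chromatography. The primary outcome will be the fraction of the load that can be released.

This is an amine salt processed near its melting point, which is reason to check the medium. Another amine salt, octenidine dihydrochloride, printed at 210–220 °C in 9:1 polylactic acid:polyethylene oxide, scarcely releases into water but releases almost fully within three days in 2 wt% Tween 20 surfactant. That pattern is not established for verapamil rods. If it carries over, water would greatly understate our primary outcome.

We will therefore shake matched, weighed rods at 37 °C for 72 hours in 20 mL of water, 2 wt% Tween 20 or surfactant-free culture medium. Each liquid will have its own standards and drug-free rod blanks. Released fraction will be concentration × volume / drug load, corrected for sampling.

Water stays as the primary medium if both it and Tween release well, and Tween replaces it if only Tween does. If neither does, we will extract the rods to separate retained drug from lost drug. Cell exposure will come from the culture-medium result.

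A collaborator asks, "Why does octenidine behave that way, and do we need to know before starting?"

Heating it at 220 °C for five minutes makes it sparingly water-soluble, which probably contributes, though the polymer might instead hold it until Tween loosens it. The comparison picks a suitable medium under either explanation, so we will start with all three liquids.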